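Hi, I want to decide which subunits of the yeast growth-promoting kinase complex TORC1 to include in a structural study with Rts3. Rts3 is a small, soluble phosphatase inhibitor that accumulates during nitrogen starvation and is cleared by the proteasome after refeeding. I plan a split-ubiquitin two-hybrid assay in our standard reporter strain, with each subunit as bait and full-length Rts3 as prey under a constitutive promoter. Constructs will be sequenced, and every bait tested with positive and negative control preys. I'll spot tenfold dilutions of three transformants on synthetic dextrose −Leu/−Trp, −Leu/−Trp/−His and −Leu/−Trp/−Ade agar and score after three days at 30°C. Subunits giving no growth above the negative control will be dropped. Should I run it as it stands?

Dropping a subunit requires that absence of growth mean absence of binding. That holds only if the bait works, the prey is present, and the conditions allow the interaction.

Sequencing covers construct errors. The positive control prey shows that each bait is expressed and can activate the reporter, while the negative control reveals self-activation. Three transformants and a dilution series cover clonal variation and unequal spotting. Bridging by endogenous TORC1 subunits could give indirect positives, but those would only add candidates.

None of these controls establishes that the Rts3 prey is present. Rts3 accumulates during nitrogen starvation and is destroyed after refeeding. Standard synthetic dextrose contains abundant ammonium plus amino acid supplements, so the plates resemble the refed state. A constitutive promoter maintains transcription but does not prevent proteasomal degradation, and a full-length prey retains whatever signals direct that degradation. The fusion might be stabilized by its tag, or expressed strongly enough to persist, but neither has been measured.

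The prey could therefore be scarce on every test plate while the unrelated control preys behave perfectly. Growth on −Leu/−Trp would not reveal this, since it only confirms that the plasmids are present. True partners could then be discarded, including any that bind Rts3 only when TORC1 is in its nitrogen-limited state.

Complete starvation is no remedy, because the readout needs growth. Any milder attempt to lower TORC1 activity faces the same conflict, because a level that supports division may still trigger clearance. The issue is therefore whether degradation can be separated from growth signalling. Since the proteasome carries out the destruction, it can be targeted directly, with the inhibitor present in the agar throughout selection.

Reasoning identifies that target but cannot supply a tolerable dose or guarantee drug entry. Those details were found by doing the assay. Yeast admits MG-132 poorly unless a little SDS is included, and standard reporter cells can still grow on 75 µM MG-132, 0.003% SDS and 0.5% DMSO. The evidence for this formulation is narrow, and the concentrations have not been optimized.

The assay should be run on these supplemented versions of all three media, with every bait and control prey, for three days at 30°C. Solvent-and-detergent plates should be spotted beside them. Growth above the negative control that appears only with inhibitor would be consistent with degradation having concealed a partner, and that subunit should be retained. An immunoblot of treated and untreated cells should establish that the Rts3 fusion is stabilized before any negative is used to exclude a subunit from the structural study.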